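Dear student,

How much can a sturdy control vouch for? Microbiologists judge whether a protein is on a bacterium's surface by seeing whether added protease destroys it. But leaky cells lose internal protein too, while the usual anchored control survives, possibly because it is harder to reach. In general, a tough component's survival says little about a vulnerable one's. That brings me to your plan.

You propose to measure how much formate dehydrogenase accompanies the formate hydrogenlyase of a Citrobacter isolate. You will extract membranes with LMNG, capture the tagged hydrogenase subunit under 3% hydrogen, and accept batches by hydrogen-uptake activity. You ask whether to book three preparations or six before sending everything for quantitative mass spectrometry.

Your activity assay resembles the anchored control, and your dehydrogenase the protein that disappears unnoticed. The resemblance is in the logic only, since your risk is detachment. Six batches could agree beautifully and all understate the association.

My suspicion comes from E. coli. Its complex emerges from purification under hydrogen with excellent hydrogenase activity and hardly any of the dehydrogenase, FdhF. Purification in air harms the [NiFe] site but keeps some FdhF. Nobody has established why, and your organism may differ.

Book a pilot first. Divide one cell batch between chamber and air, matching lysis and buffers, and compare the ratio of dehydrogenase to tagged subunit. If air retains more, run your replicates there, choose their number from the scatter, and report the occupancy as that of air-exposed material.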